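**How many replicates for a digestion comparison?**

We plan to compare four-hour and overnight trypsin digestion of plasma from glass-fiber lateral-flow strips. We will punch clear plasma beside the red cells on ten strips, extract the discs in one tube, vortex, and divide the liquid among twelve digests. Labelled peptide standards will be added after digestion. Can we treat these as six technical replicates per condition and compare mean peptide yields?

**Best answer**

Most people would ask about ionization differences between injections, but your labelled standards cover those.

The punching is more interesting, because you're taking a small part of an uneven specimen. That produces false effects when the compared groups get different parts. On these strips, the first 5 mm beyond the red cells can give nearly twice the protein per area of the rest. Hence concentration work normally discards it, uses the 5 to 20 mm piece, and normalizes to total protein.

Your groups, however, are formed after mixing. Every disc contributes equally to both conditions, so punch position can't favour either digestion time.

Go ahead with six equal aliquots per condition, assigned at random. Compare each peptide's mean ratio to its standard, and report the difference with a confidence interval as a technical comparison in this pool.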